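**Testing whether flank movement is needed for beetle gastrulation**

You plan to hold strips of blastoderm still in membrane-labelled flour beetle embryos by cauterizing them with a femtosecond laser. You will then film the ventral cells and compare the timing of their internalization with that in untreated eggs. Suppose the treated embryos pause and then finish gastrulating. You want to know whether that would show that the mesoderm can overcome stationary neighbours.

**What to suspect.** A visible burn does not prove that tissue is still held. In gastrulating Drosophila, anchors focused 2–5 μm into the epithelium resist and then detach, whereas those at its interface with the vitelline membrane can hold throughout mesoderm invagination. Ectoderm can also tear away from an anchor. The depth rule rests on practical experience in flies, without a matched comparison, so treat it as your starting assumption in beetles.

**What to do.**

1. Mount embryos before the furrow appears, and fill the objective's back aperture.
2. Focus on the apical surface, as near the vitelline membrane as possible. Take most care over this step.
3. Begin at 40 ms per spot and 200 mW average power at the back aperture. These fly settings belong to a 1,030 nm, 50 MHz system with a 25×/1.1 NA water objective transmitting 63%.
4. Lay an anterior–posterior row, adjusting focus to follow the egg's curve. Allow 12–20 s per 150 μm, and look for bright fluorescence at the treated sites.
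5. Record every 15–20 s for as long as restraint is needed. Make kymographs across each row, looking for a stationary mark that starts travelling or tissue that separates from it.
6. Because the species differs, give several pilot embryos an interface row on one side and a matching row 2–5 μm deeper on the other. Alternate sides, and note which releases first.

**Decision.** Expect the deeper rows to go first. If they do not do so consistently, adjust dose and row position and look for tears beside the burns. With the expected result, make all experimental rows at the interface, and count an embryo as gastrulating against stationary neighbours only when its rows stay attached and the adjoining tissue stays intact.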